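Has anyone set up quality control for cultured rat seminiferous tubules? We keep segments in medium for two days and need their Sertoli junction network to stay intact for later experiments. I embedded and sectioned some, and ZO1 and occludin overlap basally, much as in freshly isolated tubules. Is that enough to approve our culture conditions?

**Best answer:** Sertoli junctions run parallel to the tubule wall, so slicing across them hides whether they connect. Both proteins could still overlap basally after your network had fallen apart. Before approving the conditions, immunostain unsectioned segments for ZO1 and image their surfaces as confocal stacks. Make maximum projections, dropping the far wall, and check for unbroken lines around cells. The support for this is limited and comes from mice, so first confirm that fresh rat tubules give a connected mesh, then include them in every run.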